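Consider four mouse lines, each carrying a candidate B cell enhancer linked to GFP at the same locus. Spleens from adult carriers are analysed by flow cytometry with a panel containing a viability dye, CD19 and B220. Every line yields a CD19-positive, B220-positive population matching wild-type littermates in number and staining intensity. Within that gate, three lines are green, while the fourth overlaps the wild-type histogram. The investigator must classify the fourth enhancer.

A quick verdict of "inactive" can be wrong when a transgenic line lacks its target cells or has changed their identity, because even a functional enhancer then gives no signal. Where the reporter is the only label, an independent marker must be added first.

In this experiment, CD19 and B220 already identify the cells without relying on the transgene, and the population is normal. The ordinary reading therefore stands without additional staining. Report no detectable enhancer activity in adult splenic B cells, and state how many mice were examined.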